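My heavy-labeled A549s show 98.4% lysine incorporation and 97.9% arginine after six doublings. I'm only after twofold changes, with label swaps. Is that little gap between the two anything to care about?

No, that gap is nothing to worry about, and both values clear the usual 95% threshold. Six doublings leave about 1.6% of the original protein by dilution alone, so you're about where you'd expect to be.

With roughly 2% of the heavy sample appearing as light, a true 1:1 mixture reads about 0.96, and a twofold increase in heavy reads about 1.9 before normalization. Your label swaps will largely cancel that bias.

I'd go ahead, with a few routine precautions:

- Check your existing data for arginine-to-proline conversion, which incorporation figures don't reveal. Search with heavy proline as a variable modification (Pro6 if you use Arg10). If it exceeds about 5%, add 200 mg/L unlabeled proline to both media.
- Keep the cells in SILAC medium with dialyzed serum through treatment, so that light amino acids don't creep back in.
- Require hits to reverse their heavy-to-light ratio in the swap, which also weeds out keratins and serum proteins, since those are always light.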